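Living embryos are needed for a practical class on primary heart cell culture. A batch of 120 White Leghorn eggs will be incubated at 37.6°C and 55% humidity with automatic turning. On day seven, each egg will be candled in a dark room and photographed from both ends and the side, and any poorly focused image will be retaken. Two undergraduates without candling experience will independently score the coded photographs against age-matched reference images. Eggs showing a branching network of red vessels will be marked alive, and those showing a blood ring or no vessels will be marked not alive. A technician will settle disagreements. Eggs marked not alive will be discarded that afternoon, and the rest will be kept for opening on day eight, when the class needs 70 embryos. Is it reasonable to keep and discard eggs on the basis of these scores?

By day seven, a living chick embryo has an extensive network of blood vessels, and the white shell of a Leghorn egg transmits light well. Infertile eggs look clear, while early deaths commonly leave a blood ring. The scoring rule therefore rests on large, directly visible differences, under conditions well suited to seeing them.

The scorers' inexperience counts for little in such a task. They have references of the right age, work independently, and pass disagreements to a technician. Both could be misled by the same poor photograph, but three views in a dark room, with blurred images retaken, make it unlikely that a whole vascular network will be missed. A badly delayed embryo might occasionally be discarded, although it would also be a poor source of heart tissue the next day.

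The opposite error is somewhat harder to avoid. An embryo that died shortly before candling may still have convincing vessels, and a still photograph cannot show movement. Others may die overnight. How much would that matter? Embryonic deaths cluster in the first few days and near hatching, so losses around days seven and eight should amount to a few eggs at most. They will also be recognised on opening, when the embryo and its heartbeat can be seen, so the cost is a wasted egg rather than a failed culture.

The numbers leave room for both errors. The class needs 70 of 120 eggs, or about 58%. The incubation settings are standard, and if a fairly ordinary 80 to 90% are alive, there will be 96 to 108 embryos. Losing five more to mistakes or late deaths would still leave over twenty spare. An unusually infertile batch could fall short, but stricter scoring would not rescue it, and candling would give a day's warning.

Further checks would add handling and cooling with little prospect of changing the outcome. It is reasonable, with high confidence, to keep and discard the eggs on these scores.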